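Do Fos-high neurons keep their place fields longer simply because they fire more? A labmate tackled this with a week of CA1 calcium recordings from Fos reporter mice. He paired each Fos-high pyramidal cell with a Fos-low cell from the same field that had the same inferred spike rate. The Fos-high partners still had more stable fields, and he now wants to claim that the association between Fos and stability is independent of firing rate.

His claim depends on the pairs being matched for real spikes, and they probably are not. An action potential produces a smaller calcium transient in a Fos-induced CA1 cell than in a non-induced one, at least in slices. Matching on inferred rate would then select Fos-high partners that fire more or in a different pattern. Firing remains a possible explanation for their stability, even within one field of view.

Before rematching, he needs simultaneous imaging and current clamp from both cell types, with his usual indicator delivery and a series of known spike counts that includes bursts. Let g be the high-to-low ratio of integrated ΔF/F per spike. If signal grows about linearly with count, he should divide each Fos-high cell's integrated ΔF/F per second by g, leave Fos-low values unchanged, and form new pairs. He should repeat the stability analysis across the plausible range of g, including variation between animals.

The bias rests on limited slice evidence and remains an expectation in behaving mice. Without calibration, he can claim only that the association survives matching for calcium activity.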